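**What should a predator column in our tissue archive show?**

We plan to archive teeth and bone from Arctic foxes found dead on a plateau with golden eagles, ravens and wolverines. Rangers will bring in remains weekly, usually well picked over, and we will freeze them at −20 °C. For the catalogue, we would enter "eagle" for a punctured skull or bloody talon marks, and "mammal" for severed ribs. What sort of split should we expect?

**Best answer**

You are labelling an event from material that has been reworked since. In any such record, later activity removes the early marks and adds its own, so the labels drift towards describing whatever came last.

For your foxes, what came last is feeding. Eagles and corvids can strip one within four hours, taking the wounded tissue with them. An eagle can also kill an Arctic fox without piercing its skull, and then sever ribs as it eats. Expect some eagle kills to be missed or entered as "mammal", while a skull pierced by a wolverine's teeth could be entered as "eagle", so nobody can yet give you the split. Future users could blame wolverines for eagle kills.

Have the rangers look in the mouth before moving the head. A fox under attack probably bites back, and feathers can remain there after the wounds have been eaten. They should record whether the jaws were closed, photograph any feathers in place, and pack them dry, apart from those on the ground. Get these identified, because foxes eat birds too.

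Before taking your samples, skin the upper neck and shoulders, even under an intact skull. Enter "eagle" for talon punctures with hemorrhage, "probable eagle" for eagle feathers in the mouth with nothing suggesting another killer, and "undetermined" for cut ribs alone.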